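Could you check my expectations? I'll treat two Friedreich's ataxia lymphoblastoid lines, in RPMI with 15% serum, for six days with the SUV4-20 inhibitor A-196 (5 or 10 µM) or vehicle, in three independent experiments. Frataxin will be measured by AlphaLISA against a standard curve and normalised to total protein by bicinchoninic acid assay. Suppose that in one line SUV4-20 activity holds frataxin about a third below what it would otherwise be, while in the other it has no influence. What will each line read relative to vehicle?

The arithmetic starts from the unrepressed level. If SUV4-20 holds frataxin at two thirds of that level, complete relief gives a ratio of one divided by two thirds, or 1.5. Micromolar A-196 should inhibit the enzymes substantially, and six days allows several divisions to dilute existing H4K20 methylation and time for frataxin to accumulate.

Treated and vehicle cells also differ in exposure to the chemical itself, so an off-target rise would not cancel. To change the prediction, however, it would have to raise frataxin selectively, relative to total protein, by tens of percent. A-196 is a selective probe used here at ordinary cellular concentrations, and nothing given suggests such an action. The line without SUV4-20 control provides a useful check, and an inactive analogue would strengthen the attribution.

The denominator deserves a look too. Protein carried over from 15% serum would register in the bicinchoninic acid assay and would not cancel if treatment left smaller pellets. Ordinary washing makes that contribution minor, and also removes most free compound before AlphaLISA. Because each line is compared with its own vehicle, baseline differences and any proportional calibration error do cancel within the curve's working range.

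The responsive line should therefore read about 1.5 times vehicle, an increase of roughly 50%, or somewhat less if relief is incomplete. The other should read about 1.0. The two doses may give similar results if both are near full inhibition.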